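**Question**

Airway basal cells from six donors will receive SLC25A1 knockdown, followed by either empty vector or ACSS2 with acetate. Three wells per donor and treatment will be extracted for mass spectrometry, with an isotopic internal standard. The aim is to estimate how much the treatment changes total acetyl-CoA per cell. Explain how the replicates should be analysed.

**Model answer**

The treatment supplies a metabolite by an alternative route, and such a supply may raise the total without serving the original function. In these cells, ACSS2 with acetate worsens ciliated differentiation, whereas citrate admitted by a transporter partly restores it, probably because the routes feed different pools. If acetyl-CoA were standing in for functional rescue, no amount of replication would make the analysis valid.

Here, however, the total is itself the quantity sought. Separate pools may well exist, but extraction adds them together, which is exactly what the question requires.

An ordinary paired analysis is correct. Normalise each well to the internal standard and cell number, then average the three wells. Calculate the log ratio of treated to vector values for each donor. Report the back-transformed mean and its 95% confidence interval, with donors as the six independent replicates.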